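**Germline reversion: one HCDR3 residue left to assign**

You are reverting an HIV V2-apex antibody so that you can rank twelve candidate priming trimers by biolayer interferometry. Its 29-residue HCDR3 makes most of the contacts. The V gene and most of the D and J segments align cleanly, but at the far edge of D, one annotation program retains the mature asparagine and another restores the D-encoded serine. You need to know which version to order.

The best residue may be neither. Alignment reconstructs one donor's recombination, whereas vaccinees make their own junctions, and keeping asparagine could flatter weak trimers. Search deep heavy-chain repertoires from several unexposed people for long HCDR3s matching your reverted D motif through the J-encoded end. Preserve the spacing, leave the V-D junction free, and make the disputed position a wildcard. Tally all twenty amino acids there, counting each clonotype once per donor. Order the most frequent, even if it weakens binding. Mark the choice uncertain if counts are sparse, close or dependent on one donor.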